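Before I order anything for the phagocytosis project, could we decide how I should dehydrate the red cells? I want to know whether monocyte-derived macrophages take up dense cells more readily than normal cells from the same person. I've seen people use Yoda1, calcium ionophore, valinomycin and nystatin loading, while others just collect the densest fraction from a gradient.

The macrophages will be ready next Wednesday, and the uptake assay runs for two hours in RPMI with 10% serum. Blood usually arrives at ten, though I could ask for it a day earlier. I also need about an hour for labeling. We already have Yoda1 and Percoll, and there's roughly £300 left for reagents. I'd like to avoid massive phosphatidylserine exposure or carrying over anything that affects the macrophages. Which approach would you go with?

I'd use nystatin loading. It's affordable, avoids calcium-driven phosphatidylserine exposure and washes out well. Pilot it this week and request Tuesday's blood.

1. Incubate cells on ice for 30 minutes with about 40 µg/mL fresh nystatin in buffered 90 mM KCl, 10 mM NaCl and 130 mM sucrose. For sham controls, use 130 mM KCl and 55 mM sucrose instead.
2. Wash four times in the matching warm solution with 0.1% BSA, without nystatin. Refrigerate overnight and label Wednesday.
3. Check MCHC and annexin V after two hours in assay medium, aiming for 38 to 40 g/dL. Lower the KCl if needed.

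Percoll is your fallback, and better for studying naturally dense cells, though age confounds it. Yoda1 and calcium ionophore expose phosphatidylserine, while valinomycin carries over. If you do try your Yoda1, use 1 µM for 30 minutes in saline with 2 mM calcium and check MCHC, since dehydration in RPMI with Albumax takes about 6 hours.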